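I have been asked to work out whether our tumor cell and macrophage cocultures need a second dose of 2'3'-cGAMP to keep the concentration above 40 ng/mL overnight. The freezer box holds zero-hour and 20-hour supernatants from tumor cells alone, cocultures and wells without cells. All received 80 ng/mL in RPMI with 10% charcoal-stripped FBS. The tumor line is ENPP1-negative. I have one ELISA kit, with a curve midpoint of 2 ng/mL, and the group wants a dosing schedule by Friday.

My first instinct is to prescribe a top-up everywhere, because serum ENPP1 destroys cGAMP. But this serum is charcoal-stripped, and such serum can lack that activity. Keeping most of its protein does not mean keeping every enzyme working. I should therefore expect close to 80 ng/mL in the cell-free and tumor-only wells. Only the cocultures are in real doubt, since macrophages can express ENPP1.

1. I will confirm that the ordinary growth medium was washed off before dosing, because carryover could mimic degradation by cells.

2. I will dilute the starting, cell-free and tumor-only samples 1:40, since 80 divided by 2 is 40. Loading them nearly neat would probably waste the plate. The cocultures get 1:40, 1:10 and 1:2.

3. I will correct for dilution and calculate recovery as the 20-hour concentration divided by the zero-hour concentration.

4. I will look at cell-free recovery first. It should be near one. The evidence covers a single commercial product and does not explain why the activity is missing, so a low value would send me to test another lot.

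5. I will calculate cell-dependent loss as 1 − (recovery with cells / recovery without cells).

6. If the cocultures lose cGAMP, I will repeat them with an ENPP1 inhibitor added 30 minutes before dosing. I will include ENPP1-expressing cells as a positive control. Restored recovery in well-washed cocultures would point to macrophage ENPP1.

7. I will recommend a single dose wherever the final concentration stays comfortably above 40 ng/mL. Where it falls below that, I will collect intermediate time points to place the second dose, since I have no established half-life to rely on.

My provisional schedule is one dose for tumor cells alone, with no extra allowance for the serum. The cocultures get a top-up only if their measurements call for it.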